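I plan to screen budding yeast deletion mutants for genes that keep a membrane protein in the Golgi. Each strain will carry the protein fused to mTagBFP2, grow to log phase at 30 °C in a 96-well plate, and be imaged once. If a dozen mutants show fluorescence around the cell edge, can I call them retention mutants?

**Best answer:** Every hit would rest on one tagged stand-in, and attachments can change a protein's interactions. In the parasite Toxoplasma, a fluorescent degradation tag on a kinase can impair movement before degradation is even triggered, probably through its bulk.

Your fluorophore could likewise supply the phenotype, leaving you pursuing irrelevant genes. Many mTagBFP2 fusions in budding yeast show false plasma membrane signal that comes and goes between experiments. Nobody knows why, and neither untagged cells nor a membrane marker will expose it.

Rebuild the reporter with GFP, keeping promoter, linker, terminus and copy number. Image both reporters in each candidate and the parent on at least three days, scoring each day separately. Keep only mutants that reproducibly show more rings than the parent with GFP too.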